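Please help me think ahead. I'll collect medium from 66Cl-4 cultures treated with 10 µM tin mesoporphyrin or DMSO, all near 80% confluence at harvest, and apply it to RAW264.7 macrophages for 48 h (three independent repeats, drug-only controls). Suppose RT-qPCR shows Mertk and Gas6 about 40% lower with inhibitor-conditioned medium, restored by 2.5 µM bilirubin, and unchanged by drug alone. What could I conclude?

I'll follow what goes into the transferred medium. Tin mesoporphyrin inhibits haem oxygenase in the tumour cells, but it also travels to the macrophages, which have that enzyme themselves. Direct action could therefore mimic a tumour-derived effect. However, the drug-only controls leave both transcripts unchanged, so carryover alone is a poor explanation. DMSO is covered by the vehicle comparison.

Next I wonder whether the inhibitor slows growth, leaving fewer cells to condition the medium. To explain a 40% fall, I'd expect to need a substantial deficit in cell number. All cultures are near 80% confluence at harvest, which makes that unlikely, even though confluence is an imperfect count. Serious toxicity, including light-driven damage from the porphyrin, also fits poorly with comparably full monolayers. Restoration by bilirubin points the same way, since it would not replace a general shortage of secreted factors.

Then I consider the bilirubin itself. It is an antioxidant and a signalling molecule, and 2.5 µM may exceed what these cultures release. It could therefore compensate for another consequence of inhibition, such as reduced carbon monoxide production altering secretion. That limits how exclusively I can name the mediator, but it doesn't undermine the effect. Carbon monoxide itself would largely escape during transfer, and bilirubin is the downstream product I'd expect to persist in the medium, so its loss remains the simplest explanation.

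I would conclude that inhibiting haem oxygenase in 66Cl-4 cells changes their medium so that it supports about 40% less Mertk and Gas6 mRNA in RAW264.7 cells, and that bilirubin is sufficient to restore expression. This supports tumour-derived bilirubin helping to maintain these efferocytosis-related transcripts. Measuring bilirubin in the media and rescuing at that concentration would strengthen the attribution, while claims about MerTK protein or actual efferocytosis would need their own assays.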